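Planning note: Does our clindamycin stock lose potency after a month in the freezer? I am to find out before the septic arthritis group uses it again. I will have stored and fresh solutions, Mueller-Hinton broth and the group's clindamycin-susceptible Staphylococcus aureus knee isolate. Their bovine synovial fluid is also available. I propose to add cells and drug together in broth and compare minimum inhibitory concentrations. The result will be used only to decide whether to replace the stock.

The comparison here is between two tubes of drug, and the knee isolate is only an indicator of their strength. Nothing I report will describe bacteria inside a joint.

I would plan differently if I were modelling the infection. When S. aureus is shaken in bovine synovial fluid, tiny aggregates grow into visible clumps over hours, and stopping growth can take far more antibiotic than in broth, particularly after a delay. Labs' results differ, so that kind of work calls for checking one's own isolate, drug and fluid and dosing at each measured size.

My wells will contain no joint fluid, and the cells will meet the drug immediately. Whatever lies behind the higher values in that fluid has no bearing on whether a frozen solution has deteriorated. A substantial loss of potency will show up in broth as a higher inhibitory concentration for the stored solution.

I'll run replicate dilution series of both solutions side by side in broth, from one inoculum, and replace the stock if it consistently reads higher.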